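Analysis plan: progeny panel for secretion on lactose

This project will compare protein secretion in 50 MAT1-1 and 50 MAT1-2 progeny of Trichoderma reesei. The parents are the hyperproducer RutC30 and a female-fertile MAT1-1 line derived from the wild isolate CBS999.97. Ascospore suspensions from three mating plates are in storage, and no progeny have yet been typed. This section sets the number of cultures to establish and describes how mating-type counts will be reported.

Each typed culture descends from a spore that completed meiosis, germinated and survived purification. RutC30 carries mutations and rearrangements that may remove genotypes along the way, so random isolation does not guarantee equal groups.

We will provisionally take the MAT1-2 fraction, p, as one quarter, the approximate expectation for this pairing. Since that expectation has narrow support and no proven mechanism, we will re-estimate it from our first 100 unselected isolates.

The total will be the smallest n meeting np − 1.645√(np(1−p)) ≥ 49.5, giving about 95% assurance of filling the MAT1-2 group. This is 243 at p = 0.25. The cautious budget will use our lower confidence limit, which would give 305 if that limit were 0.20. Totals will be divided by the establishment rate.

We will collect all germlings from water-agar plates sown with about 30 spores and held for at least 48 hours at 30°C. Typing will use fertile testers of both types.

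We will report the overall fraction with its binomial interval. Any enrichment among high secretors will be judged against that baseline, rather than one half, and will not inform sample size.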